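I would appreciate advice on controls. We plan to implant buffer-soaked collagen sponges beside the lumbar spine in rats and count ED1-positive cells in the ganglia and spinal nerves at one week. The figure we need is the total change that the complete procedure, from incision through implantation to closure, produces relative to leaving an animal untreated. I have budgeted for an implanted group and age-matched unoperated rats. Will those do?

Yes, unoperated rats are the right control for that figure. A surgery-only group becomes necessary when you want to say which part of the procedure brought the macrophages in. Buffer-soaked collagen at this site can recruit them over and above the operation, so a rise against untreated rats cannot be assigned to surgery alone. You are asking for the total, however, and both contributions belong in it. Subtracting a sham operation would remove part of what you want to measure.

Randomise the rats between your two groups, house them alike, and collect the same spinal levels on day 7. Stain evenly spaced sections from both groups together, and have the ED1-positive cells counted blind. Express the counts per tissue area, with one ganglion value and one nerve value for each animal. For each tissue, subtract the unoperated mean from the implanted mean and give a confidence interval.

Go ahead with the two groups you budgeted for, and report the difference as the macrophage response to the complete implantation procedure.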